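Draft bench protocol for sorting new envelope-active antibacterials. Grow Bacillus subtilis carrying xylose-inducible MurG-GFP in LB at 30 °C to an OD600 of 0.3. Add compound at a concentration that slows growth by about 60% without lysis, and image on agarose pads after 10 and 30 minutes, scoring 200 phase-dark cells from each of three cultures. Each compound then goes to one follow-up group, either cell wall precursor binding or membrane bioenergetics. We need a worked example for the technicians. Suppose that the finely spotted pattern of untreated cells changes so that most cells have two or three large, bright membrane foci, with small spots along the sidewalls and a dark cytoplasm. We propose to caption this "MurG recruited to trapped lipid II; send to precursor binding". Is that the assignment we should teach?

I would first ask whether the foci are an artefact. An inducible GFP fusion can aggregate, but your untreated cells are finely spotted, so the change appears to depend on treatment. Scoring phase-dark cells at a nonlytic dose argues against debris or gross disintegration, and three cultures should establish reproducibility. None of that identifies the cause, though, because a phase-dark cell can be completely depolarized.

So does MurG report where lipid II is? It makes lipid II from lipid I, and a compound that traps precursors could plausibly cluster it. But MurG is also a peripheral membrane protein that favours fluid lipid regions, which probably accounts for much of its normal spotted pattern. In B. subtilis, loss of membrane potential disturbs MreB and allows those regions to gather into a few large patches, taking associated proteins with them. Compounds that alter lipid packing can do something similar. Either route could give you bright foci with residual sidewall spots and no lipid II binding at all.

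The dark cytoplasm tells you only that MurG remains on the membrane, which fits both explanations. Your time points do not separate them, since depolarization can act within minutes, and neither does 60% growth inhibition. The proposed caption therefore risks teaching technicians to send bioenergetic compounds to the wrong group.

I am confident you should not teach that assignment, although the image does not exclude precursor binding. Caption it "MurG clustered in membrane foci; mechanism unassigned; measure membrane potential." Have the technicians run DiSC3(5) at the same dose and times in aerated cells, with solvent, gramicidin and cell-free compound controls. Prompt depolarization sends the compound to membrane bioenergetics, while preserved potential sends it provisionally to precursor binding, where binding still has to be shown.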